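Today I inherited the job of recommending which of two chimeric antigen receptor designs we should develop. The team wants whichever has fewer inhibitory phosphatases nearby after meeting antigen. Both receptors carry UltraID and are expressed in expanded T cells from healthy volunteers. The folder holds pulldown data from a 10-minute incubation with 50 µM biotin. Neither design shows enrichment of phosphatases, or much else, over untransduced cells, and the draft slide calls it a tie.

I can't call a tie without evidence that either receptor labeled anything. That pulse suits cell lines, but in expanded primary T cells it can fall below detection. I'll rerun at 500 µM biotin for 16 hours to get a signal, then try a 2-hour window at that dose after antigen contact. I'll keep our everyday biotin-containing medium, because removing biotin could itself disturb the cells. The conditions aren't proven for these receptors, so I need to see labeling above no-addition controls, with known partners enriched, before I recommend either design.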